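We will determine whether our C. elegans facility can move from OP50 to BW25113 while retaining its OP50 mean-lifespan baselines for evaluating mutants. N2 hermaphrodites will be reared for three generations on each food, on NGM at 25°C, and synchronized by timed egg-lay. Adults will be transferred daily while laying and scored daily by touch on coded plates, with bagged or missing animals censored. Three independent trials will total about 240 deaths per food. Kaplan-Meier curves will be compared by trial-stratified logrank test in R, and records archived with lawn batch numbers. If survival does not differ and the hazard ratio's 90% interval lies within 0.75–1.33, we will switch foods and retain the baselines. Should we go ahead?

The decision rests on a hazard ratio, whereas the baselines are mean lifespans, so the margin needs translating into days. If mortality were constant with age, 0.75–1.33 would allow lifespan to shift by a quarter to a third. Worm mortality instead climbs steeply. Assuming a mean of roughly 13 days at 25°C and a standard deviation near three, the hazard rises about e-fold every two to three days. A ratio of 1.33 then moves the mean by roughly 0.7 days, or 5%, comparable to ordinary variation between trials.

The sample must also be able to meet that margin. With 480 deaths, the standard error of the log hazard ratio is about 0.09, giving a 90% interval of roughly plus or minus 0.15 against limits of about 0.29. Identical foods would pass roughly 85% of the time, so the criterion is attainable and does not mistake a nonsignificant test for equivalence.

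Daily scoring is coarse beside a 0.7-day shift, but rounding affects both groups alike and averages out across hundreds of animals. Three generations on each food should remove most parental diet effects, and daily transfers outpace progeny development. The translation into days, however, assumed that the ratio of hazards is the same at every age. Is that safe for a change of food? Live bacteria both nourish and infect worms, so a different strain could change early deaths while the survivors live as long or longer. The curves would then converge or cross, and late deaths would dilute or cancel the early difference. The logrank test could be nonsignificant and the hazard ratio near one while the means differed by well over 0.7 days, biasing every mutant comparison against the old baseline.

Keep the experiment, but change the analysis before starting. Prespecify a trial-stratified, early-weighted Wilcoxon test (rho = 1 in survdiff) as primary, with logrank reported alongside. Retain the baselines only if it shows no difference and the 90% interval for the difference in Kaplan-Meier mean lifespan lies within about 0.7 days either way.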